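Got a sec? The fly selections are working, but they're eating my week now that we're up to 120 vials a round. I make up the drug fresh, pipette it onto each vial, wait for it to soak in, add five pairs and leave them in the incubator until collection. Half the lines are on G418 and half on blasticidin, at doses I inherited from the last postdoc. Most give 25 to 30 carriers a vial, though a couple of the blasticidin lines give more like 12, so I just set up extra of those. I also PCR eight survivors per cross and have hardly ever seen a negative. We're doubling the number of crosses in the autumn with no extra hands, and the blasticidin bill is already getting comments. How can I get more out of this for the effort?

The biggest saving is to stop dosing vials individually. Make concentrated stocks, freeze them in aliquots, and stir the drug into batches of food cooled to about 55°C before dispensing. Store the vials sealed at 4°C and start with two weeks' supply at a time.

Before switching, run one dose test, since mixed-in drug won't behave quite like surface dosing. Try a quarter, half, three-quarters and all of your current amount per vial, with non-carriers, a typical line and both poor lines. Take the lowest dose that reliably kills every non-carrier. Those yields of 12 may mean the blasticidin is too strong for those insertions, so lowering it could cut both the bill and the extra vials. If Hsp70 drives their marker, also try those two with heat shock (37°C water bath, 30 minutes, days 1, 3, 5 and 7 after setup), since uninduced expression can be too weak at some insertion sites. Adopt it only if the vials saved repay the handling. If they also yield poorly on plain food, the lines are the problem and extra vials are reasonable.

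Once the new food is validated, drop the routine eight PCRs. Include a non-carrier control vial per drug in each batch, and genotype only final stocks, new lines and batches where controls survive.

Then set up only as many vials as the next cross needs, since one often supplies enough. When you need more, flip the same parents after three days instead of collecting more virgins. Pouring shallower food saves drug too, provided it doesn't dry out, and I'd use G418 for new constructs where you have the choice.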